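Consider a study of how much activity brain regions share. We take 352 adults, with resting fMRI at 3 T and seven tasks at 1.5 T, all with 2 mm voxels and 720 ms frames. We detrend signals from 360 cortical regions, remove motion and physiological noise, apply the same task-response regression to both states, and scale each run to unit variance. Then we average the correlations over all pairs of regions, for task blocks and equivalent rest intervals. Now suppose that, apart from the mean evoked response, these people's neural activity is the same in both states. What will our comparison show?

A correlation is shared variance divided by total variance, so it depends on measurement noise as well as neural coupling. Here state is completely confounded with field strength. At 1.5 T, both the image signal relative to thermal noise and the fractional BOLD response are smaller than at 3 T. The same neural fluctuation might therefore have roughly a half to a quarter of the contrast-to-noise ratio.

This would matter little if regional averaging made thermal noise negligible. However, 2 mm voxels acquired every 720 ms are noisy. As a rough estimate, several percent noise per voxel, averaged over one or two hundred voxels, leaves a few tenths of a percent, comparable to spontaneous BOLD fluctuations. Motion and physiological regression do not remove it. The identical task regression removes similar proportions in both states, and scaling to unit variance leaves correlations unchanged.

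For illustration, if neural signal makes up 80% of regional variance at 3 T, a fourfold to ninefold fall in the signal-to-noise variance ratio reduces that share to about 50% to 30%. An underlying correlation of 0.30 would then read as 0.24 at rest and 0.09 to 0.15 during tasks. Having 352 participants only makes this bias more precisely measured.

The comparison will show lower mean correlation during tasks, probably substantially lower and across all seven, despite identical neural activity. It would resemble task-induced decorrelation but arise from the larger share of independent noise at 1.5 T. Testing a state effect requires rest and tasks at the same field strength with the same protocol.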